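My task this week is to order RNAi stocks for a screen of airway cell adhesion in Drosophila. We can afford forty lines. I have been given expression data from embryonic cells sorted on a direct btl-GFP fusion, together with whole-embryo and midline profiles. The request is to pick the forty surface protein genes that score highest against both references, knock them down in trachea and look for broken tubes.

I could waste much of this order on genes the trachea never expresses. The btl fusion also marks lateral ectoderm, amnioserosa and endoderm, and sorting gathers those cells too. Their surface proteins can outscore both references, while real tracheal genes may be diluted to around twofold enrichment.

I will therefore draw up a longer shortlist, including modestly enriched genes, and buy a line only once an existing in situ image or our own stain places its target in trachea. Any repeat sort should use a more selective label that we have verified first.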